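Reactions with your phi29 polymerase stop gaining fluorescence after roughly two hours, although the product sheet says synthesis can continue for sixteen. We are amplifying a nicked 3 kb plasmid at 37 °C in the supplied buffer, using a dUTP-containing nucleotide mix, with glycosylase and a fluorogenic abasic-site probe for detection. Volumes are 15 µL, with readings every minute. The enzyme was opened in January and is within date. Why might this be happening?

The likeliest cause is the polymerase losing activity at 37 °C. Sixteen-hour phi29 reactions are normally run at 30 °C, where it lasts much longer, so try that first. A two-hour plateau doesn't by itself suggest a faulty stock.

Check your dUTP fraction too. High fractions give signal quickly but can level off, possibly because crowded probes quench each other or synthesis slows, so around 1% may be brighter in a long run. The best value may differ with your probe. Compare your mix with 0, 0.5, 1, 2 and 10% dUTP, keeping dUTP plus dTTP constant, and choose by the sixteen-hour signal above the 0% control.

The reaction may also be using up its probe or nucleotides, which can happen quickly with plenty of template. To distinguish these, take replicate wells at the plateau and add fresh polymerase, probe, nucleotide mix or glycosylase separately, with buffer alone as a control. Whichever restarts the rise identifies the limit. If it is probe or nucleotides, increase that component or use tenfold less plasmid. If it is glycosylase, check that yours isn't a heat-labile version.

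The measurement could contribute too, as 15 µL evaporates readily and frequent readings can bleach the probe. Use a tight optical seal with a heated lid if available, read every five to ten minutes, and lower the gain once to rule out detector saturation.

If nothing restores the signal, you can amplify first and add the glycosylase and probe afterwards. Should a dTTP-only control at 30 °C give little DNA by a DNA-binding dye, send us the lot number and traces so we can look into the enzyme.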